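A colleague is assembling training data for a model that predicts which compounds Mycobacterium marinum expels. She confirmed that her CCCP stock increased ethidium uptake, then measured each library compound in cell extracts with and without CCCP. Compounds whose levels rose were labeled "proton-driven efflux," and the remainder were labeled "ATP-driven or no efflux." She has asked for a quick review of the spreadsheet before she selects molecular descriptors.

These readings arise from each compound's own response to CCCP, which ethidium cannot vouch for. Substrates of proton-driven pumps may stay flat, and nobody knows how often. Relabel the remainder "no detectable CCCP effect" and do not train on them as negatives. For representative compounds, knock down candidate pumps and calculate depleted over undepleted accumulation separately in live and paraformaldehyde-fixed cells, which cannot pump. Assign an efflux label when the ratio exceeds one only in live cells and restoring active, but not inactive, transporter reverses the rise.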